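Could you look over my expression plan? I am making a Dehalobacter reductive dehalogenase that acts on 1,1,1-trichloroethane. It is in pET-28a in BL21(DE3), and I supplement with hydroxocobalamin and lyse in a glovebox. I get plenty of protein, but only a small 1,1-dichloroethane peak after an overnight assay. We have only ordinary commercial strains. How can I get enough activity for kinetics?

Most people would first push for more protein, but extra polypeptide is useless without its cobalamin and two iron-sulfur clusters. I would change the host and promoter.

Reclone under trc and use DH5α, which can substantially outperform BL21(DE3) even with native B12 uptake. Then add pRSFDuet carrying btuCEDFB. Its T7 promoters are no reason to stay in a DE3 strain, because it can roughly double cobalt loading and activity in DH5α, perhaps through background transcription.

Grow aerobically in rich medium and add 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Stay anoxic thereafter.

This advice has a slim evidence base, so run identical plasmids in both hosts and include empty pRSFDuet. Assay with titanium(III) citrate and methyl viologen, and pick whichever gives most product per amount of cells. Before doing kinetics, measure cobalt per purified enzyme, where one means full cobalamin loading.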